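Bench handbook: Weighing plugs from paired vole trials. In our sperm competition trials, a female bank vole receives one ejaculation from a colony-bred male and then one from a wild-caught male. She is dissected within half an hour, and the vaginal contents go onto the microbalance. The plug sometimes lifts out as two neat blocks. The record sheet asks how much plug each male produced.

1. Note each block's location and weight, and their sum, because these are what you can observe.
2. For two-block plugs, write "missing" for both males. The cervical block may contain material from each, so assigning by location can shortchange the second male.
3. Omit these trials from individual mass analyses and report their number, so readers can see what was excluded.
4. Obtain plug sizes from single matings after at least a week's rest, since ownership is then certain. Seminal vesicle mass also serves, once validated against such plugs.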